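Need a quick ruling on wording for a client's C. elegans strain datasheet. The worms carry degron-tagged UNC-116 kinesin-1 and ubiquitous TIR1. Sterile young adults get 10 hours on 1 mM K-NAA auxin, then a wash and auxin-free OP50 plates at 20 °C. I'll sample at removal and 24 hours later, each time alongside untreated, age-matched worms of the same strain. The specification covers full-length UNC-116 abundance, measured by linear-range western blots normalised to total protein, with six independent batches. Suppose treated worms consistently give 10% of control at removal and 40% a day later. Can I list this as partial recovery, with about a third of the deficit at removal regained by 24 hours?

Start with the arithmetic. At removal, treated worms are 90 percentage points below control, and a day later they are 60 points below. The gap has closed by 30 of the original 90 points, which is one third. What needs thought is whether that change could appear without the worms actually regaining protein.

A ratio can rise because its denominator falls, so consider the controls first. For that alone to turn 10% into 40%, untreated young adults would have to lose three quarters of their UNC-116, relative to total protein, in one day. That is implausible for a broadly used motor protein. Smaller changes with age are the reason for having matched controls at both times. Because those controls are the same strain, they also account for the tag and for any background degradation caused by TIR1 without auxin.

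Next, ask whether the sample has changed. In a fertile population, new embryos or larvae could contribute protein that looked like recovery in the adults, but these animals are sterile. The blot is in its linear range and scores the full-length band, so saturation and leftover fragments do not explain the rise. Total-protein normalisation avoids depending on one housekeeping protein, and consistency across six independent batches makes a stray loading or transfer error very unlikely.

Finally, consider what the words promise. Auxin may linger after washing and slow the return, but that is part of what happens under this protocol and does not make the measured value wrong. Likewise, a whole-worm blot cannot tell you whether axonal transport resumes or every tissue recovers equally. The specification covers abundance only, so the claim depends on neither.

Yes, you can list it that way with confidence. Write: "Full-length UNC-116 abundance partially recovers, from 10% of untreated, age-matched control at auxin removal to 40% after 24 hours at 20 °C, regaining about one third of the initial deficit."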